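Does an antibody that works in one place work everywhere? In fixed cells, one can stain its target elsewhere yet miss it in small nuclear bodies, where a fluorescent tag proves it present. Covered sites or poor penetration may be responsible. Success in one molecular setting doesn't establish access in another.

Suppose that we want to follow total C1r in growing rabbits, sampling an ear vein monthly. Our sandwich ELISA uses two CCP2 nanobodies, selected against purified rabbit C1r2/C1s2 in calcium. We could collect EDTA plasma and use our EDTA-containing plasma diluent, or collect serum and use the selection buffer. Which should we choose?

The binders are being moved from the setting where they were proven into a more crowded one, where other molecules may block their approach.

| Role | Fixed cells | Rabbit blood |
|---|---|---|
| Reassuring evidence | Staining elsewhere | Binding to tetramer |
| Different setting | Nuclear body | Whole C1, including C1q |
| Possible false conclusion | Protein is absent | C1r is scarce |

The serum route may therefore read far too low. The nuclear problem has no established cure, but C1 offers one, because it depends on calcium.

Choose the plasma route. With human serum, nanobodies that grip the tetramer tightly can miss C1r even at 1:100, probably because whole C1 covers CCP2. Dilute samples and standards in calcium-free buffer containing 5 mM EDTA, starting samples at 1:100. Since this is only a suspicion in rabbits, first test serum and purified C1r with and without EDTA. If masking operates, only the serum should rise, approaching matched plasma.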